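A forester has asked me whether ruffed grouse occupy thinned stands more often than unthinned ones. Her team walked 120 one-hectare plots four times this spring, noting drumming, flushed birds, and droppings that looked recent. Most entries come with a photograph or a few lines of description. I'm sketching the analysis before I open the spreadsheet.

Ordinarily I'd merge everything into detected or undetected, but that trusts distant drumming and thawed winter droppings, potentially hiding a thinning effect.

Instead I'll grade each entry. Clearly seen birds and unmistakable droppings atop overnight snow are definite, while drumming, glimpses, and other droppings are doubtful. For every sign and grade, P(record) = z·p + (1−z)·f, where z is occupancy, modeled on thinning, and p and f are that category's true and false detection rates. Definite entries get f = 0, making the rest estimable. My grouse rules are untested, so I'll tighten them and refit.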